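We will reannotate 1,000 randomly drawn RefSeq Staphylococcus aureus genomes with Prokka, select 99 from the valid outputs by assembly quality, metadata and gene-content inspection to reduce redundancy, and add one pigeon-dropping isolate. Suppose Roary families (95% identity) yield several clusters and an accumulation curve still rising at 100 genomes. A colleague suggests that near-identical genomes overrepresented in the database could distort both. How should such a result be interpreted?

RefSeq is rich in heavily sequenced clinical lineages, so the initial 1,000 genomes will probably include many close relatives. To distort the result, however, those relatives would have to dominate the final 100, and the selection step inspects metadata and gene content specifically to thin them out. Any that remain will contribute few new families, which tends to flatten the accumulation curve and cannot explain its continued rise. They could enlarge or tighten a cluster, but they would not create the gene-content differences separating it from the others. Several groups are also what we would expect from a largely clonal species whose lineages carry different accessory genes.

Database redundancy therefore does not change the interpretation. We will read the clusters as groups with distinct gene content, probably corresponding to clonal complexes, and place the pigeon isolate by the group it most resembles. The rising curve means that 100 genomes have not exhausted the gene families defined at 95% identity, consistent with an open pangenome.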